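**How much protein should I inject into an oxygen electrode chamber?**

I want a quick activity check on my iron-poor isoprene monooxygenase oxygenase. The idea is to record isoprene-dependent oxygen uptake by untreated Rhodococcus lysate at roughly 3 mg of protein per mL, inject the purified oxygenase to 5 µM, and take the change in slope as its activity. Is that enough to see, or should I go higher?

Expect that injection to slow isoprene oxidation to about half its previous rate, even with active protein. If the surplus oxygenase is sequestering the lysate's coupling protein, a bigger injection would only deepen the shortage.

Inject purified ferredoxin and coupling protein along with it, bringing each of the three to 5 µM. That mixture gives about twice the lysate's own rate.

Use separate chamber fillings for buffer only, oxygenase only, the two partners only, and all three proteins. Match the lysate and injection volumes, and correct each for oxygen uptake without isoprene. The comparison that matters most is all three against partners only, since the partners may speed up the oxygenase already in the lysate.

For a specific activity, use propyne-inactivated lysate, where about 0.1 mg of oxygenase per mg of lysate protein restores the rate and 0.25 does less well. Run 0, 0.025, 0.1 and 0.25 in duplicate beside mock-treated lysate, and calculate only from the range where net rate is proportional to dose.

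For your quick check, inject the three-protein mixture and score its gain over the partners alone.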